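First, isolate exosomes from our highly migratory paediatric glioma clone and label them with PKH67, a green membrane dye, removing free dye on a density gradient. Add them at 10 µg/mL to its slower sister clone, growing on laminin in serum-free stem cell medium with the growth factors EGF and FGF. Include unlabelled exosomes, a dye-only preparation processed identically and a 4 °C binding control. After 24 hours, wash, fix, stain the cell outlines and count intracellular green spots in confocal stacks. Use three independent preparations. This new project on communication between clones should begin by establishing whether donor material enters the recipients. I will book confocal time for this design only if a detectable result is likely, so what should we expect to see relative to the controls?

A dose of 10 µg/mL of exosome protein typically represents billions of particles per millilitre, or thousands per cell at ordinary culture densities. Labelling and gradient recovery can lose much of a preparation, and some vesicles will stick to plastic or laminin, but if that concentration reaches the well, supply should be ample. Individual vesicles are faint, yet cells gather them into endosomes over 24 hours, producing much brighter spots.

PKH67 also forms aggregates that resemble vesicles and could travel with them. Your gradient should remove most of these, and the identically processed dye-only sample will show roughly what remains. Vesicles stuck to the surface could also be mistaken for internal ones, but the outlines, stacks and cold control address that, since endocytosis essentially stops at 4 °C.

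In the medium, there are no serum lipoproteins to collect dye or compete for uptake, and EGF tends to encourage macropinocytosis. Heparin can compete with the cell surface heparan sulfate that vesicles bind, but you list none, so I have no reason to predict a block. After entry, the dye persists in endosomal and lysosomal membranes even as cargo is degraded. It survives formaldehyde fixation, and outlining the cells does not require the detergents or solvents that would extract it.

You should therefore see distinct green cytoplasmic spots in many, probably most, recipients, often concentrated near the nucleus. Unlabelled exosomes should give only dim autofluorescence, the dye-only preparation few spots, and the cold control a weak surface signal with very little inside. Counts will vary among the three preparations, but labelled exosomes at 37 °C should come out highest each time. Each spot will usually represent a compartment containing donor membrane, which suits your opening question about entry.

Book the confocal time and run the design as planned. I think a clearly detectable signal above all three controls is very likely.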